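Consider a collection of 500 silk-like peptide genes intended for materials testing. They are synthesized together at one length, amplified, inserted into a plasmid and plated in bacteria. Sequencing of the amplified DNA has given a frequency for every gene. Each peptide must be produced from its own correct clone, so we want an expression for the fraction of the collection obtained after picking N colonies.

The usual calculation treats amplicon frequencies as picking probabilities, which assumes that every gene becomes colonies equally efficiently.

Let gene i have amplicon frequency aᵢ and relative colony yield wᵢ through insertion, transformation and plating. Its share of colonies is pᵢ = aᵢwᵢ / Σⱼaⱼwⱼ. Yields can differ greatly even at equal length, and amplicon reads do not reveal them. We must therefore measure pᵢ by sequencing plasmids scraped from far more than N colonies, saving sister plates for picking.

A pick is pure and readable with probability u, and then error-free with probability q. Individually sequenced pilot clones supply both. One pick delivers gene i with probability u·pᵢ·q, so N independent picks all miss it with probability (1 − u·pᵢ·q)^N. Counting undetected genes as zeros, expected recovery is

R(N) = (1/500) Σᵢ [1 − (1 − u·pᵢ·q)^N].

When pᵢ is far below 1/N, its term stays near zero even if N doubles. Choose N from this curve, and reclone or resynthesize if it flattens too low. Substituting aᵢ can overstate recovery by tens of percentage points, although evidence on the size is sparse and your scrape may prove even.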